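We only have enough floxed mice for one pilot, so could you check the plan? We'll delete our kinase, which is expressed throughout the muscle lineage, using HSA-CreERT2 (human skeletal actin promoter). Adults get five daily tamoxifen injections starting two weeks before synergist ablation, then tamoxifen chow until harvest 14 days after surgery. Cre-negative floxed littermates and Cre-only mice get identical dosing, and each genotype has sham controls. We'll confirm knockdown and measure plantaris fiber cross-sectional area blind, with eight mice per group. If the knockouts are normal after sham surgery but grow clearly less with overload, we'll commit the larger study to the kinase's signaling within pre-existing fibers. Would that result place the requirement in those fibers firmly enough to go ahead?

I need to know which cells lose the kinase, and when. HSA should spare quiescent satellite cells, so the injections should delete in existing fibers. The matched controls cover tamoxifen and Cre toxicity, and normal knockout shams would argue against simple atrophy.

But the chow keeps Cre active throughout overload. Satellite cells activate within a few days of ablation, and their progeny switch on skeletal actin as they differentiate. Recombination takes roughly days, leaving a week or more in which new myotubes and newly added nuclei could lose the gene, though labs' results are mixed on whether this driver deletes in differentiating cells. Since the kinase is expressed throughout the lineage, it could matter there.

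Could that shift area enough? Ablation can cause substantial regeneration. If overloaded fibers reached 140% of sham area, but a fifth of the knockout profiles were regenerating fibers stalled at 40%, the mean would be 120%. Half the growth would vanish with no defect in surviving fibers. Shams recruit few satellite cells, so they would look normal, and confirming knockdown wouldn't separate the explanations. Excluding centrally nucleated fibers would help, but would miss impaired fusion of differentiating cells into old fibers.

What if I drop the chow? Deletion in existing nuclei is permanent. The injections end about ten days before surgery, and with a half-life around a day or less, little drug should remain, although oil depots can prolong exposure. Incoming nuclei would then carry intact alleles and might restore some kinase. That would make a negative result less decisive, but a growth deficit would point to pre-existing fibers, which is the result we would act on.

As designed, the pilot wouldn't place the requirement firmly enough. I'd keep the five injections and all the groups, omit the chow, and extend the washout to about three weeks before surgery.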